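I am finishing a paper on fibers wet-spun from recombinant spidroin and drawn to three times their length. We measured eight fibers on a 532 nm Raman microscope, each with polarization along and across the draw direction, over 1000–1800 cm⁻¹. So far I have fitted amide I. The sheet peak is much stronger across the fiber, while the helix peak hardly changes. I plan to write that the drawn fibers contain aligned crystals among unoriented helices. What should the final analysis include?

That sentence could describe well-aligned helices as unoriented. Axial α-helices scatter more strongly along the fiber in amide I, and axial 3₁-helices scatter more strongly across it. They overlap near 1658 cm⁻¹, so comparable contributions would produce your unchanging peak. The most valuable addition is the helical bands you have recorded but not yet fitted.

1. Widen the window to 1150–1750 cm⁻¹ and fit both polarizations together. Give the Gaussian–Lorentzian peaks common positions, widths and shapes, and do not normalize the spectra separately.
2. Model amide I with coil at 1640, helix at 1658, sheet at 1671, and turns at 1684 and 1698 cm⁻¹.
3. Use about six peaks for amide III, including 1266 (helix) and 1241 cm⁻¹ (helix and sheet). Add the helical 1416 cm⁻¹ peak and those beside it.
4. Convert each pair of heights to P = (I∥ − I⊥)/(I∥ + I⊥).
5. Obtain uncertainties from the spread among fibers and roughly 15 refits, shifting initial positions and widths by ±5 cm⁻¹ and heights by 10%.
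6. Verify that coil gives about zero and that the sheet bands agree in magnitude, with 1671 negative. Alter the widths around 1266 to see whether its value holds.

Clear polarization at 1266 and 1416 would change your conclusion to oriented helices, probably a mixture of the two types. Aligned sheets also make 1241 positive, so it cannot decide the matter alone. Should the new fit give opposite signs in amide I and III, positive amide I indicates mainly α and negative mainly 3₁, assuming axial alignment. You can claim consistency with randomness only if every helical band is near zero with small uncertainty. Anything else is inconclusive.

Avoid quoting helix percentages, which these data cannot separate from the degree of alignment. Two polarizations also assume axial symmetry and can overlook some tilts. Since cancellation has little direct documentation, seek support from polarized infrared near 1265 cm⁻¹ and solid-state ¹³C NMR.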